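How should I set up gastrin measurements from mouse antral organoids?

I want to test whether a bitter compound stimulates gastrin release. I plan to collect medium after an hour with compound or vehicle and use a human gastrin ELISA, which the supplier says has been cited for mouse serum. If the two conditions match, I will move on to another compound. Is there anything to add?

Add samples that you know differ in mouse gastrin. For mouse serum, a previously used human ELISA has been described as failing to separate high-gastrin animals from controls. Whether this extends to your kit or to culture medium is an open question, so test it before discarding compounds.

Request serum from roughly four Kcnq1 knockouts and four age-matched controls, all fasted, processed cold and promptly frozen. Run these beside your media, with one high serum serially diluted twofold into the normal range. You want the expected group difference, approximately, and distinguishable steps. Recovery of the kit's standard cannot establish that it detects native mouse hormone.

Passing in serum does not validate medium, so it is also worth including organoids given an established stimulus, such as bombesin. Collect and chill all media identically and save aliquots. A flat bombesin response could reflect either the cultures or the assay.

If either check fails, take the aliquots to a mouse-validated assay, such as a radioimmunoassay. Keep your compound on the list until it reads negative in a run that detects stimulated release.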